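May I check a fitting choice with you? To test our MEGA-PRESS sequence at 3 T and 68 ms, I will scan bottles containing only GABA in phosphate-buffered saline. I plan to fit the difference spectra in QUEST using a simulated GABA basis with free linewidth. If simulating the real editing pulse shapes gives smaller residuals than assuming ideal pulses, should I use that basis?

Yes, the smaller residual is a sensible guide here. It can deceive in brain spectra, where a basis without macromolecules and a freely broadening GABA peak can yield a clean fit that takes in the 3.2 ppm feature. Your bottles hold only GABA and buffered saline, so there is no such neighbour to absorb and no macromolecule signal to model.

Fit both bases with identical preprocessing and baseline settings, and confirm as usual that amplitude scales with the prepared concentration. Then use the basis that reproduces the multiplet more closely.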